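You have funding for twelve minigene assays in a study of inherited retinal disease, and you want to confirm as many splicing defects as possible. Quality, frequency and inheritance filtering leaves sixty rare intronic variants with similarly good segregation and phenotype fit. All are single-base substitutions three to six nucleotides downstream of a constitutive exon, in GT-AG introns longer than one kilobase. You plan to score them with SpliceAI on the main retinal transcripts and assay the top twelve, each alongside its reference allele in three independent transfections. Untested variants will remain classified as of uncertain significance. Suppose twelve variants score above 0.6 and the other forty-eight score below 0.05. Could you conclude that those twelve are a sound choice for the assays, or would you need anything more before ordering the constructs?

Positions three to six after an exon lie within the donor site, where the transcript pairs with U1 and later U6 small nuclear RNA. Some substitutions there cripple recognition and others are tolerated, depending largely on how well the remaining bases match. This is a common, local sequence feature of the kind SpliceAI handles well. I would be more doubtful about deep intronic variants or unusual splice-site classes, but these sixty are all beside ordinary GT donors.

Could retinal biology make the ranking misleading? Photoreceptors use some exons that other cells ignore, which can defeat both a general predictor and a minigene in a convenient cell line. These exons are constitutive, though, and are being scored on the relevant transcripts, so that risk is small. The introns are also long enough that the special constraints on very short introns do not arise. A minigene can splice imperfectly because it lacks its full context, but the paired reference allele will reveal that, and three transfections should resolve a substantial difference.

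I also care whether the cutoff separates meaningfully different candidates. If the twelfth and thirteenth scores were close, another predictor or the clinical evidence might decide between them. Here the gap runs from above 0.6 to below 0.05, and the genetic evidence is similar throughout. Scores are not literal probabilities of confirmation, but even if only two thirds of the high group and as many as a tenth of the low group disrupted splicing, each swap would cost more than half an expected confirmation.

There may well be a few real defects among the forty-eight. That would matter if I were calling them benign or measuring the predictor's sensitivity, but they will remain uncertain, and my aim is to confirm as many as possible with twelve assays. I am confident these twelve are a sound choice, without expecting every one to be positive, and I would order the constructs with no further screening.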